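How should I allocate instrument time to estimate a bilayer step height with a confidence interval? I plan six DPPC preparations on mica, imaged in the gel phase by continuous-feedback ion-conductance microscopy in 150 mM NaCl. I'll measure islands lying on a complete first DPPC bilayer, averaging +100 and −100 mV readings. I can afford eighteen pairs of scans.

Before counting replicates, ask whether the two levels differ in anything else that the instrument senses. Such a difference would bias every repeat alike.

For lipid measured against bare mica, charge does exactly this. The probe's clearance peaks at about zero charge and decreases in both directions, leaving a 5 nm bilayer near 9 nm after averaging. Your islands, though, rise from more DPPC. The clearance is equal on both levels, and steps of this kind agree with atomic force microscopy.

So use your heights as planned. Scan three fields per preparation, allowing the usual 2–5 minutes after each bias switch. Average within each preparation, then calculate the interval from those six means, treating each as one independent measurement of the step.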